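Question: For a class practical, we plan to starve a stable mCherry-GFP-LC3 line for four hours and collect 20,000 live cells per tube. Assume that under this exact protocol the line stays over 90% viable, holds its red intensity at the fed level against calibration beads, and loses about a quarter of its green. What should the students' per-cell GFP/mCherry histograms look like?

Best answer: Before predicting any ratio, ask whether the treatment reaches the bottom of the fraction, since a reference that follows the signal erases the response. For example, supplying cells with extra threonine transfer RNA can boost a supposedly neutral GFP control, masking the rise in the gene under study.

With your reporter, the equivalent would be lysosomes digesting mCherry soon after quenching GFP, so that both colours dim together. This varies between laboratories, which is why red must be checked under the actual treatment. Your bead comparison is that check: in this line, at this time, red holds steady against an external standard.

The ratio will therefore track GFP, while removing much of the variation in expression between cells. Go ahead with it, and expect a peak narrower than that of GFP alone, shifted in starved cells to about 0.75 of the fed position.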